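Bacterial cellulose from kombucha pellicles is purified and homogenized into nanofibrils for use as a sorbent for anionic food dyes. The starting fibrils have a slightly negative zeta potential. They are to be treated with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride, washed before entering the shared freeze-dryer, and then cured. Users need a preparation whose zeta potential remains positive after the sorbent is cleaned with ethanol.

1. Disperse 33 g of 3 wt% fibrils in 133 mL methanol for 30 minutes under extraction, to expose their surfaces.
2. Hydrolyze 83 mL of 42 wt% methanolic silane in 333 mL water for two hours at pH 8, set with dilute sodium hydroxide. This pH is the decisive choice. With the conventional pH 4, washing can strip out virtually all the reagent before heat can fix it.
3. Mix both portions, readjust to pH 8, and stir for 24 hours at room temperature. The wait probably lets the silane condense into a form that resists washing.
4. Centrifuge and wash with water to remove free reagent. Freeze-dry, then cure for one to three hours at 110–150 °C, starting low, to advance condensation.
5. Measure zeta potential after an ethanol wash, alongside untreated fibrils. Evidence across cellulose sources is thin, so accept the batch only if its charge has turned positive.
6. View the sorbent by electron microscopy, because silane-rich clumps also form and may account for some dye binding.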